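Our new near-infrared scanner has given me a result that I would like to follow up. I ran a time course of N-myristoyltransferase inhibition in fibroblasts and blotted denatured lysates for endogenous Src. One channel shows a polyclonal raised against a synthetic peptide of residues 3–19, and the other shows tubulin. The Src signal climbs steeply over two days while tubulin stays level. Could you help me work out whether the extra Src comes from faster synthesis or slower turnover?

First establish that there is extra Src. Sera against unmodified N-terminal peptides can almost miss myristoylated protein, despite denaturation and an immunogen that excludes Gly2. Your inhibitor could simply be increasing the detectable share, which tubulin cannot reveal.

Repeat the blot with an antibody against a distant Src epitope in the second channel, keeping both signals linear. Use that channel for abundance, and pursue turnover only if it rises. A climbing peptide-to-reference ratio points to masking in untreated cells. This behavior is thinly documented, so let that comparison decide for your serum.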